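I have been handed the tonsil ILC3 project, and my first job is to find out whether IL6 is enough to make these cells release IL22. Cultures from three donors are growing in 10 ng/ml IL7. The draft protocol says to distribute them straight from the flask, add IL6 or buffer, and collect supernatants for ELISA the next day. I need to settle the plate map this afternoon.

Plating straight from the flask would carry IL7 into every well. That seems fair until I ask what happens if IL7 strengthens the IL6 response. The buffer wells could be blank, and I would still credit IL6 with their joint effect. The evidence for this comes from a single mouse line, so I will have to measure it in tonsil cells.

I will wash thoroughly and make up everything in IL7-free medium, then return IL7 to half the wells. Each half gets IL6 at 0, 1, 10 and 50 ng/ml, plus a separate 10 ng/ml IL23 control. Quadruplicates make 40 wells per donor. For each dose I want (both − IL7 only) − (IL6 only − buffer), which suggests synergy if it is positive across donors.

Could deprivation fake that? It could, so I will count live cells in every well, recalculate per live cell, and check that IL23 still works without IL7. If those cells are failing, I will use the least IL7 that sustains them and report the answer as conditional on it.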